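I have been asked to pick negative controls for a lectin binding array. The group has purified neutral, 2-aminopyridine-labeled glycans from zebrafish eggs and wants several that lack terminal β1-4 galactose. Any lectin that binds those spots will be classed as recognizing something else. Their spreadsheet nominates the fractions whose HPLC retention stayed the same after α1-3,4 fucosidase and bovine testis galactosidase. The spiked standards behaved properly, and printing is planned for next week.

Every specificity assignment will rest on these spots really lacking galactose at their tips, so I should ask what else could pass this screen. In zebrafish eggs, an antenna can end in Galβ1-4Gal, with an extra galactose sitting on Lewis x. The bovine enzyme leaves that cap alone, and the cap keeps the fucosidase from working too. Selecting motionless peaks could therefore select glycans with terminal galactose on every antenna. A lectin binding that galactose would be misclassified. The spikes are no comfort, since they never presented this bond.

I will start with LC-MS of every peak in the nominated fractions, fitting [M+H]+ to 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. My hexose allowance is three for the core and one per antenna. With the single core GlcNAc common in free egg glycans, two Lewis x antennae come to Hex5HexNAc3dHex2, or about m/z 1808.69. I would be suspicious of 1970.75 or 2132.80, although added mannose or other branching could explain them.

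Next I will digest aliquots with a β1-4-specific galactosidase, pairing each with inactive enzyme. I cannot assume that it cuts the cap. The *Streptococcus pneumoniae* enzyme may, but I need to try it on a known Galβ1-4Gal glycan. Whatever resists gets fucosidase followed by galactosidase, where losing 146 and then 162 Da would indicate ordinary fucosylated antennae.

Leftover peaks and partial products go to MS/MS. A Hex2HexNAc1dHex1 fragment would point to a cap but leave its linkage open. To settle that, I will follow the mass through a validated galactosidase, fucosidase and galactosidase again. Without such an enzyme, I need authentic standards or methylation analysis and NMR.

A fraction becomes a negative control only if composition, structure or digests proven on both antenna types rule out terminal β1-4 galactose throughout it. Demonstrated positives get marked "present." The others stay "resistant, unresolved" and off the control list, even if that leaves us few spots.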